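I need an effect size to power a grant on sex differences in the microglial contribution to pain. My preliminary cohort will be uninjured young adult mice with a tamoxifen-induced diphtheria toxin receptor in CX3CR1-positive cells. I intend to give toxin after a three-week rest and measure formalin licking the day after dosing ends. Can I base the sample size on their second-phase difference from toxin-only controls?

Most people would put that difference straight into a power calculation, but it may include another cell's contribution. Toxin can deplete dorsal root ganglion macrophages despite the rest, and a second-phase reduction isn't specific to microglia.

Try day 3, when ganglion counts can have recovered while microglia remain depleted, though any behavioural difference is unproven. Check days 2 and 3 in both sexes against controls, staining cord and lumbar ganglia for Iba1 and paw skin for F4/80. Stain tested mice too. Power the grant from a cohort tested when only microglia were low.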